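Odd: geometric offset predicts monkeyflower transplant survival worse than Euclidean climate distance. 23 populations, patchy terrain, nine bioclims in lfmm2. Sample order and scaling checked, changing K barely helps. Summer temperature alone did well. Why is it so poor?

The likeliest cause is that nine correlated bioclims are too many to fit jointly with 23 populations. Geometric offset weights climate differences by estimated SNP effects, and collinearity makes those estimates noisy. Because effects are squared, the noise adds weight to unimportant climate contrasts and can swamp summer temperature. Euclidean distance estimates no weights, so it escapes this.

I'd work through the possibilities in this order:

1. Fit lfmm2 separately for each scaled variable, with effect.sizes=TRUE. Bind the effects into a matrix B (L SNPs by nine variables) and compute dᵀBᵀBd/L, where d holds the scaled differences between source and garden. Keep the off-diagonal terms. This double-counts shared effects, but that can cost less than joint-fit noise when a true driver is included, as summer temperature may be. The gain is uncertain on real data, so check it against survival. If your bioclims are probably only proxies, jointly fit the leading climate PCs, covering about 95% of variance.

2. Test for overfitting by refitting with summer temperature plus one or two biologically chosen variables, such as growing-season moisture, keeping correlations below about 0.7. Also inspect the original eigenvalues and eigenvectors from genetic.gap. A leading axis that opposes near-duplicate variables, or swings when one population is dropped, supports this diagnosis.

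3. Neutral differentiation may dominate the weights, since isolated monkeyflower populations can drift strongly. Compare all SNPs with candidates at about 10% FDR and with equally sized random sets. Thin for LD so that one inversion can't dominate. If candidates do no better than random sets, there is little evidence that you've isolated adaptive signal.

4. The grids may miss the conditions plants experience in patchy terrain. Interpolated rainfall says little about a seep, whereas temperature follows elevation fairly well. See whether the worst predictions involve unusual microhabitats, and substitute downscaled or measured values where possible.

5. Survival may depend on the direction of transfer. Offset treats moves to hotter and cooler sites alike, so plot survival against signed temperature difference and fit separate slopes if it is lopsided.

Compare models on held-out source populations, using binomial survival with garden effects if you have several gardens. If you picked summer temperature after seeing survival, its performance will be somewhat optimistic.

With a single predictor, geometric offset is just squared climate difference times a constant, so success there is no evidence that genomics helps. If none of the refits beats summer temperature alone, use temperature transfer distance and report that result.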